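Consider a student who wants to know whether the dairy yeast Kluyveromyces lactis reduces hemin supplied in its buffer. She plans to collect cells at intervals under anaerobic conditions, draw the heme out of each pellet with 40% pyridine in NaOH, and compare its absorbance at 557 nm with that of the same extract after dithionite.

An extraction must preserve the oxidation state being measured. With yeast pellets, 40% pyridine can cause the ferrous band to strengthen over time, making cells seem more active than they are. This has not been established for K. lactis, so she should repeatedly scan 10%, 20% and 40% extracts of identical pellets, with pyridine-matched hemin solutions as controls.

The first recipe to try is oxygen-free 10% pyridine in 0.2 M NaOH for 1–2 minutes, raised to 20% once the cells are removed. She should adopt the weakest extractant that gives a steady band and adequate recovery.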